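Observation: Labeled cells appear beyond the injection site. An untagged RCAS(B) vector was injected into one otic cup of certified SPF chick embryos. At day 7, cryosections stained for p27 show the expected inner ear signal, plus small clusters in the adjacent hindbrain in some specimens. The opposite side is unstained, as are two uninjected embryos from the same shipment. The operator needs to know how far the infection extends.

Possible cause: The clusters may be vector spread or Gag made by endogenous proviruses. Such expression is common despite SPF certification, differs between embryos of one flock, and can resemble infected clones. The inner ear signal is equally ambiguous.

Checks that cannot decide: Blank flockmates say little about this embryo, and a clean opposite side does not exclude a local patch. Staining p19 adds nothing because it is co-expressed with p27. Genomic PCR for the p27 region is positive in nearly all embryos.

Remedy: Remap using the vector's envelope, since the endogenous loci belong to subgroup E.

1. Incubate paraformaldehyde-fixed sections overnight at 4°C with chicken antiserum specific to subgroup B, then apply fluorescent anti-chicken IgY.
2. Choose the dilution using known infected and uninjected tissue. Confirm that uninjected Gag-positive tissue stays negative, and run a secondary-only control for embryonic IgY.
3. Without suitable antiserum, use an in situ probe against the B-specific regions of gp85.

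Draw the infection boundary from envelope signal alone. Check transgene expression separately.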